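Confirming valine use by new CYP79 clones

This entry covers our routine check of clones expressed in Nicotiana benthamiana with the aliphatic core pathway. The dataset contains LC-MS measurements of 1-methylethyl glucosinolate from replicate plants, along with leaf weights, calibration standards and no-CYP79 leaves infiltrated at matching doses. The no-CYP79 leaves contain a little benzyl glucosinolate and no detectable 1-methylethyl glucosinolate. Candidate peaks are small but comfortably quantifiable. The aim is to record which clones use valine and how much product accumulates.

Use the ordinary comparison with the negative control. Extra care is needed when control leaves make the very product being scored, because an active CYP79 can suppress that background and subtraction can then erase real activity. Here the control has no detectable valine-derived product, so there is no measurable background to lose. An additional CYP79 of different specificity is unnecessary for this question.

1. Confirm the peak against an authentic standard by retention time and fragmentation. Small peaks are easily confused with other leaf compounds.

2. Check internal standard recovery in every extract, including the controls. This shows that a missing peak was not caused by a failed extraction.

3. Convert peak area ratios to nanomoles with the calibration curve, and divide by fresh weight in grams. This puts samples of different sizes on the same scale.

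4. Record the control as below detection, and state the limit. Use the candidate amounts as measured, since any correction would be smaller than that limit.

5. Calculate each clone's mean and confidence interval across plants. Expression varies between plants, and repeat injections of one extract do not capture that variation.

6. Score a clone as using valine when the product is reproducibly quantifiable in its leaves. Its absence from the matched controls ties it to the added enzyme, so a single mean with its uncertainty is sufficient.

7. Leave the benzyl peak out of this calculation. It derives from phenylalanine and contributes nothing to the valine-derived signal.

8. File the result with the host, downstream genes and strain doses. Yields depend on these conditions, and acceptance of valine in this leaf does not establish the enzyme's job in its source plant.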